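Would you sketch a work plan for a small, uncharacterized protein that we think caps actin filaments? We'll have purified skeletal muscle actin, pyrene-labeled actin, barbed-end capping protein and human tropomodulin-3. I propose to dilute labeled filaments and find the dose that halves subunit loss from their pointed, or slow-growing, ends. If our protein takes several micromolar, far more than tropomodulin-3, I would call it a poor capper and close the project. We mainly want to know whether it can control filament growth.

Measure elongation before you close anything. On purified skeletal muscle actin, human SH3BGRL and SH3BGRL-3 inhibit pointed-end growth at doses roughly 100 to 250 times below those that slow subunit loss. Tropomodulin-3 has no such gap. Your protein could follow either pattern, and if it follows the first, your rule would discard a potent growth inhibitor.

1. Make seeds from 0.8 µM filamentous actin and 8 nM capping protein, leaving only pointed ends free.
2. Incubate them with your protein, aiming for final concentrations of zero, 1/100, 1/10 and 1 times its depolymerization midpoint, the dose giving half-maximal inhibition. Include 0.2 µM tropomodulin-3 as a positive control.
3. Add 2 µM actin monomers, 8% pyrene-labeled, in polymerization buffer. Record the initial fluorescence slope.

If halving growth takes about the full dose, the assays agree and one midpoint is enough. If even tropomodulin-3 fails, check barbed-end capping. If only your protein fails, or it speeds assembly, look for extra filaments by microscopy, since newly started filaments could hide inhibition. Finding none means it is weak against growth too. If slowing growth takes micromolar doses, use sedimentation velocity to test whether it binds free monomers, because tying them up also slows assembly.

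If the low doses inhibit strongly, complete the comparison:

4. Titrate your protein and tropomodulin-3 in elongation, from low nanomolar concentrations upward.
5. Titrate both in depolymerization. Polymerize 10 µM actin, 20% labeled, with 0.1 µM capping protein. Incubate with test protein, dilute to 0.5 µM actin, and fit an exponential decay.
6. Divide each rate by its control without test protein. Report both midpoints under their assay names, and present neither as a binding constant.

Since growth is your interest, keep the project open if the elongation midpoint is low.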